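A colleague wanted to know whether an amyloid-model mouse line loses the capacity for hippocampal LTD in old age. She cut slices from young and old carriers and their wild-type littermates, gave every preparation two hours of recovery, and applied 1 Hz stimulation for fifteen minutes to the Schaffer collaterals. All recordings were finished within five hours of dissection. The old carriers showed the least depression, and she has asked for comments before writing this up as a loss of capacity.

These recordings cannot yet distinguish less LTD from LTD that becomes available later. In rat slices, the response to this train develops over hours after cutting, and aging slows that development. An old slice can show half the adult depression or less at four hours, yet be close to it at six. Giving everyone the same recovery leaves that lag intact.

She should log dissection as zero and stagger trains in fresh slices from about three hours to beyond seven, for all four groups. For each slice, percentage LTD is 100 × (1 − slope 30–40 minutes after induction / baseline slope). She should plot these values against train time and test for a group-by-time interaction, with slices nested within mice.

The capacity comparison belongs where every curve has leveled off, with start times balanced. Five to seven hours is a reasonable first guess, but it comes from male rats and needs checking in this line. A deficit that persists there supports her claim. Any early difference should be reported separately, because it may still matter biologically.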